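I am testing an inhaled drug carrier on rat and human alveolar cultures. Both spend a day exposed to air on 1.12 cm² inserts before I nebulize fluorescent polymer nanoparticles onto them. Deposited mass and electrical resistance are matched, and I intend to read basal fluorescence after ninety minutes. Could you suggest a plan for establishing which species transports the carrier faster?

First measure the liquid covering each culture. Its depth can differ severalfold, and deeper liquid dilutes your carrier and lengthens its journey, possibly mimicking slow transport.

At dosing time, pipette it off unrinsed spare inserts. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, use confocal imaging. Add the depth your nebulizer deposits.

At ninety minutes and 24 hours, assay apical rinses, cells and basal medium separately. Suspect the liquid if the deeper culture holds carrier apically, then catches up. This mechanism is unproven, so equalize depths, recheck resistance and repeat.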